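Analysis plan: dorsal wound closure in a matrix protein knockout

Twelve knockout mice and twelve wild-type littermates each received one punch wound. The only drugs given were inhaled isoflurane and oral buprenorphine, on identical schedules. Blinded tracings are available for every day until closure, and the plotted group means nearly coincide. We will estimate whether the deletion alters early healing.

Overlapping curves need a saline repeat when bupivacaine was injected at the wound, since it can slow closure for days and conceal a genotype effect. Findings vary between laboratories, so its users should check locally. These mice received no local anaesthetic, and we will therefore compare genotypes directly.

We will divide each area by its day 0 value, calculate each mouse's trapezoidal area under the curve for days 0–5, and report the genotype difference with its 95% confidence interval. A narrow interval around zero will support little or no effect under these conditions.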